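Anyone testing gene-silencing RNAs would assume that a fluorescent reporter carrying the whole target gives the fairest trial. Yet long targets can make effective RNAs look feeble, perhaps through altered folding or continued translation after distant cuts. A disappointing score can come from the test piece's construction, and good candidates get discarded for it.

Consider a question from food science.

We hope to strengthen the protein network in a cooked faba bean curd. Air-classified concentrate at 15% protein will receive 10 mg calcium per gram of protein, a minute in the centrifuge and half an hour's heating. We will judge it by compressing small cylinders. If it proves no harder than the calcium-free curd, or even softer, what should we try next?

Again the candidate is judged through a test piece whose construction affects the reading. The cylinder is the reporter, and holes, like excess length, can drag its score down. Changing the dose or abandoning calcium could mean trying to repair a network that was never weakened.

Calcium can gel the raw mixture just enough to hold air through a short spin. Cooking merges the bubbles, which pressure would shrink, and probably softens the curd. So first slice both curds, photograph the holes, and measure stiffness under tiny oscillations, the storage modulus. If that holds steady while holes grow, try degassing before gently adding calcium. This remedy is untested, but if air is responsible, holes should diminish and hardness recover.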